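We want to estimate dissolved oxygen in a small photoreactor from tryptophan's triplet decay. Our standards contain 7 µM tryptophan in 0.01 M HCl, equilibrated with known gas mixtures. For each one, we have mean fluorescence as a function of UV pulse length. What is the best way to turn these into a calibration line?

Start by remaking both standards and reactor solution with 40 mM HEPES, readjusted to pH 2. In HCl alone, light appears to shift tryptophan's protonation, adding a 0.5–10 µs brightening that obscures the triplet and would bias your calibration. Concentrated buffer suppresses this, evidently by quickening proton exchange, even far below its customary pH range. Verify at full power that slightly less HEPES gives the same shape. Then fit the triplet amplitude A and relaxation rate λ, allowing for slower dark states, and plot the decay rate, λ(1 − A), against oxygen concentration.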